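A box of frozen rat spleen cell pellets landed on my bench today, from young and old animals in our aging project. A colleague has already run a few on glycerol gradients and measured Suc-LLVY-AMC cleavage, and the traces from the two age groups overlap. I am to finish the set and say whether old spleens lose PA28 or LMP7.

These traces arise when proteasomes sediment through glycerol and then release fluorescent AMC from the peptide. Every active particle in a fraction contributes, whatever its subunits. A core that has β5 in place of LMP7 still cuts, and the literature is split on whether it cuts less, equally or more. No one has established why. In mouse macrophages, losing PA28α/β can also leave the peak nearly as it was. Overlapping traces therefore can't answer my question, and I need to measure both proteins in every animal.

My order of work will be as follows.

1. I'll obtain wild-type, PA28-deficient and LMP7-deficient controls, ideally rat cells, and process them first. The PA28 evidence is slim, labs disagree, and rat spleen may have its own behavior. Any activity threshold must come from the gap between these controls relative to replicate noise. Without them, activity stays descriptive.
2. I'll freeze and thaw the cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol, saving some unfractionated lysate.
3. I'll spin equal protein through 20–40% glycerol containing ATP and magnesium at 280,000 g for 20 hours.
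4. I'll incubate fractions with about 100 μM substrate for 30 minutes at 37°C. After finding the control peak, probably around 31–33% glycerol, I'll divide each animal's peak total by the control total.
5. I'll blot all the saved lysates for PA28β and LMP7, using antibodies that recognize the rat proteins. The age comparison will rest on these bands, with the caveat that PA28β can overlook isolated PA28α loss or a docking failure.
6. I'll follow up affected animals with core α-subunit blots and native gels probed for α4, Rpt6 and PA28β.

A weak band will count as depletion even under a normal trace. If PA28 and activity are both well down, I'll look for something more, such as inhibition or fewer cores.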